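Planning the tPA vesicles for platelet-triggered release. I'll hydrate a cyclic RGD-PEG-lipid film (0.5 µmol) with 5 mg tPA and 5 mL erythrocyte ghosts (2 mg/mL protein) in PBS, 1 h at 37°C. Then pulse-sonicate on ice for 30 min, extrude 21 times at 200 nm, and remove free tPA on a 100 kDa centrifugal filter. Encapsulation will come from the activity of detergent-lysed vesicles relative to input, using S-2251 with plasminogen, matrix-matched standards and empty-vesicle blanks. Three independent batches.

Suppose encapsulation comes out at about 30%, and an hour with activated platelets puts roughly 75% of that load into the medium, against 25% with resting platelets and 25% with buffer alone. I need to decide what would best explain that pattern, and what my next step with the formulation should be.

The obvious reading is release triggered by platelet activation. Activation switches integrin αIIbβ3 into its high-affinity state, allowing cyclic RGD to bind, and close contact could then destabilise or fuse the vesicle membrane. Resting platelets add nothing over buffer. Of roughly 1.5 mg of active tPA loaded per batch, the equivalent of about 0.4 mg appears regardless, and another 0.75 mg appears with activation.

Could leftover free tPA undo that reading? At roughly 65–70 kDa, it is close enough to the 100 kDa cutoff that some may be retained and counted as encapsulated. However, all three conditions receive the same preparation, so already dissolved tPA would show up equally in each. It could account for some or all of the 25% baseline, making true loading somewhat lower, but it cannot supply the extra 50 percentage points.

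The assay also responds to its surroundings, since platelet material can stimulate plasminogen activation and secreted PAI-1 inhibits tPA. Carrying the matrix-matched standards and empty-vesicle blanks through to each release condition, using the corresponding platelet supernatant, accounts for those effects. PAI-1 would in any case tend to hide release.

The next step is to keep the formulation and test whether its targeting ligand drives the response. I'll compare it with vesicles carrying an inactive cyclic RAD peptide, and with activated platelets blocked by eptifibatide. Both should bring release down towards 25% if RGD binding to αIIbβ3 is responsible. Sampling from time zero will also show whether the baseline is present immediately or builds through leakage. Then I'll move to lysis of platelet-rich clots, against free tPA at matched activity.

Provided the three batches agree, the straightforward reading holds: activated platelets trigger release of about half the load, on top of a platelet-independent background of a quarter, and the formulation is worth taking forward.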